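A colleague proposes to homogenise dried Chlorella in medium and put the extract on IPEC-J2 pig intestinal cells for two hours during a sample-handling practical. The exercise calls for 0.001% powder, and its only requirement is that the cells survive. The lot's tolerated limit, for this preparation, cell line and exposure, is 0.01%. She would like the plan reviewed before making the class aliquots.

Make the aliquots as proposed. The required dose is one tenth of the limit for this very lot under the same conditions, and survival is all that the practical needs.

Preparation becomes an issue when cell damage prevents someone from reaching a useful concentration, or when algae are being ranked for toxicity. Washing Chlorella powder ahead of homogenisation lets IPEC-J2 cells take some ten to a thousand times more extract during exposures up to eight hours. Someone who merely diluted the unwashed material could then be confined to needlessly small doses.

Your colleague faces no such restriction. Whatever causes the damage at higher concentrations, there is too little of it at 0.001% to threaten the exercise. A higher ceiling would change nothing that the students do, so neither washing nor a side-by-side comparison is called for.

She should follow her usual extraction, label the tubes by starting powder concentration and run the two-hour practical at 0.001%.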